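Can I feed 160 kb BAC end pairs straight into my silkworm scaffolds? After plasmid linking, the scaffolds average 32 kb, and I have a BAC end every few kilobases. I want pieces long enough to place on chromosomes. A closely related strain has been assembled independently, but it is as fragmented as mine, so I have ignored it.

Use that strain first. Your BACs span five scaffolds, so even dense pairs can produce interleaved chains and an inflated assembly. The other draft mostly breaks in different places, which lets it reveal your missing neighbors.

Confirm collinearity with a genetic map, align the drafts, and join your scaffolds wherever unique matches place them consecutively on one of theirs, with two pieces of support per join. Borrow order, orientation and rough gap lengths, but never sequence. Add the BAC pairs only after these joins have lengthened your scaffolds.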